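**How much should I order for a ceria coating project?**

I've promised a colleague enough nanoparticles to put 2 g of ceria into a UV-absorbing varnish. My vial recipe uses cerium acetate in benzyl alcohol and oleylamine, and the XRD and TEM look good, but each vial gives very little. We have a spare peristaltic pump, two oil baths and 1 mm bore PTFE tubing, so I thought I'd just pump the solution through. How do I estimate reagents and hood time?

**Best answer**

Budget for a water feed too, because your solution on its own will plug the hot tube. Yes, the water will boil, and you want it to. The likely explanation is that steam shoves the droplets of reaction mixture along before they can block anything. Leave the back-pressure regulator off your order, as stopping the boiling could cost you that effect.

Here is the setup to budget around.

1. Make roughly 0.05 M dried cerium acetate in 7:3 (v/v) benzyl alcohol and oleylamine.
2. Send it into an unheated T at 2 mL/min, with water entering at 1.5 mL/min.
3. Put 3 m of tubing in a 120 °C bath, the next 3 m in a 180 °C bath, and leave 3 m to cool. You don't need the vial's long holds.
4. Clamp the outlet, open, in a vented bottle behind the hood shield.
5. Take the yellow solid from the bottom layer, under the emulsion, and wash it with ethanol and cyclohexane.

Your maximum is molarity × precursor flow × 172 g/mol, about 17 mg of ceria per minute. Plan on three quarters of that, so three hours should cover you. That means 360 mL of feed, made from 18 mmol of cerium acetate, 252 mL of benzyl alcohol and 108 mL of oleylamine, plus 270 mL of water. Allow extra for startup. You need about 2.5 g of powder, because around a fifth is water, organics and carbonate. TGA will give you the exact correction.

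Do a short run first and compare equal timed collections, since long-term fouling and pressure pulsing haven't been characterized. If yield is poor, adjust the heated length. Time a tracer as well, because tube volume over total flow (πr²L/Q, about 40 seconds per coil) ignores the steam.

Before formulating, check XRD peak widths and TEM against a vial sample. Expect evenly sized, unclumped fluorite single crystals with much the same shape but about double the diameter, and tell your colleague so.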